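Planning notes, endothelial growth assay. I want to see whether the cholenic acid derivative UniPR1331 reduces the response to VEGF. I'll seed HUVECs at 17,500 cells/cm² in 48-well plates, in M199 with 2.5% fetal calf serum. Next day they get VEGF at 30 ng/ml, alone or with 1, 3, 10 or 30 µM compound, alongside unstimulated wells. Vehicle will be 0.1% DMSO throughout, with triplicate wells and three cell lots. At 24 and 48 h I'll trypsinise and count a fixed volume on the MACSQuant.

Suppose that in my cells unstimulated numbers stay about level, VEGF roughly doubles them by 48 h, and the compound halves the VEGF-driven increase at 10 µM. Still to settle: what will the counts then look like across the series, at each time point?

I wonder first what else the compound does. A bile acid-like amphiphile could damage membranes, and 2.5% serum offers limited protection. To mimic the effect at 10 µM, it would have to remove a quarter of the cells. Detergent action usually needs considerably higher concentrations, so I think that unlikely, although 30 µM is less certain. Floating cells or counts below the unstimulated level would warn me.

Could it loosen attachment, so that rinsing loses cells? That too would require substantial detachment, which I would see before harvest. Albumin and plastic may bind some compound, but my assumed potency already includes that. DMSO is low and matched, while complete trypsinisation and equal resuspension volumes should keep recovery comparable.

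I therefore expect a graded fall towards the unstimulated count. Setting that count at 1, the 48 h values should be 2.0 for VEGF alone and roughly 1.9, 1.75, 1.5 and 1.25 at 1, 3, 10 and 30 µM, assuming an ordinary dose-response slope. At 24 h, I expect roughly 1.3 to 1.4 with VEGF and 1.15 to 1.2 at 10 µM, with the same ordering but the low doses hard to distinguish from vehicle.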